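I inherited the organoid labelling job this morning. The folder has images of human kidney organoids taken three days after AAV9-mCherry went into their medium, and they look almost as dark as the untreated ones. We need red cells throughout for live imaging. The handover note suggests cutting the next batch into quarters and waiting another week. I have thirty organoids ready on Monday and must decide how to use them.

Before cutting anything, I should question the capsid. AAV9 earned its name in animals and barely labels human renal cells even in monolayers, so better access may achieve little. AAV6 can light up most of an intact organoid, so I'll start there.

I'll add AAV6, AAV2 and AAV9 with matching cassettes to separate wells at 100,000 vector genomes per cell, counting dissociated siblings first. At 72 hours I'll run flow against untreated controls. The organoid evidence is slim, so I'll also section a few to see whether their centres are red.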